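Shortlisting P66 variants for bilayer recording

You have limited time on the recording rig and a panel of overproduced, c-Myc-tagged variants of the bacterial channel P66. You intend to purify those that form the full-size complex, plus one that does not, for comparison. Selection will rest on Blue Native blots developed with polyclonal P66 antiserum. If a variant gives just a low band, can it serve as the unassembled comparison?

That band is not enough. On such blots, the antiserum shows one tagged P66 mutant only as a smaller form, although anti-c-Myc reveals its full-size complex. Your comparison sample could contain assembled channels.

1. Verify membrane delivery and detergent solubility.
2. Load two gels from the same extracts, adding a P66-free strain and untagged wild type at matching expression.
3. Develop one with antiserum and one with anti-c-Myc. Keep both, since anti-c-Myc misses C-terminally tagged P66.
4. Choose a variant showing only smaller forms on both, provided wild type assembles fully. If one probe gives nothing, leave the variant unclassified and try extra antibody and exposure time.
5. Record its activity with the same controls, without assuming it will be silent.

A labmate asks, "Why would an antibody miss the band, and does that change what I do?"

The reason isn't settled. Its binding sites might be covered or distorted in that form, or there might be too little of the form for that antibody. Either way, one missing band cannot establish absence, so run both blots before booking the rig.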